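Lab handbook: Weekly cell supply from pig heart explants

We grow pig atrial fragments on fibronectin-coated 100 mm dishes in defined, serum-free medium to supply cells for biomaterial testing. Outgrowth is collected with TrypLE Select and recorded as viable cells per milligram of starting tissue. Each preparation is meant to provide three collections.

Simply refeeding after collection assumes that the dish is still adhesive. However, TrypLE may remove the coating, and without serum to replenish it, later yields can plunge while the tissue is still releasing cells.

1. Rinse with calcium- and magnesium-free saline to help loosen attachments.
2. Apply 1× TrypLE Select at 37°C until the outgrowth lifts, allowing seven or eight minutes at most to limit exposure.
3. Dilute, collect and rinse gently, so that the enzyme leaves and the fragments stay.
4. **Add 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C.** Do this whenever the fragments stay in culture, because washing cannot restore adhesion and leftover matrix may be inadequate.
5. Replace the solution with complete medium. Watch for outward spreading, since clumps beside bare plastic suggest poor attachment.

The supporting evidence is sparse and comes from human tissue. Check the benefit for pig tissue by dividing fragments from several animals by mass between recoated and simply refed dishes, then comparing second-to-first harvest ratios.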